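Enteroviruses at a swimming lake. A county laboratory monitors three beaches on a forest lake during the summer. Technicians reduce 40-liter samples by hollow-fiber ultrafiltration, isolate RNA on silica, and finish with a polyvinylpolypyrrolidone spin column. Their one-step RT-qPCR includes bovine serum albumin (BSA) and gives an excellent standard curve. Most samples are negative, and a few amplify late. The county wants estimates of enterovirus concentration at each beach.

A good standard curve shows only that the assay works on clean RNA. Lake concentrates can retain humic inhibitors after both cleanup stages, and BSA offers little protection on its own, often a cycle or less. Late or absent signals may thus conceal substantial virus.

The laboratory should rerun its extracts and standards with **T4 gene 32 protein at a final 25 ng/µL**, keeping non-acetylated BSA at 400 ng/µL. This protein coats single-stranded nucleic acids and is thought to support reverse transcription. Where inhibition is strong, it may increase the measured signal by tens of times or more.

That benefit rests on little data and has not appeared in every laboratory. To test it, add equal amounts of enterovirus RNA to lake extract and clean water, and amplify triplicates with each protein, both, and neither. Select the formulation that most reliably brings the extract's threshold cycle close to that of water, discounting native virus.

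Continue spiking a portion of every sample. A lag beyond about two cycles calls for dilution or more cleanup and another run, and a negative with unresolved inhibition is inconclusive.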